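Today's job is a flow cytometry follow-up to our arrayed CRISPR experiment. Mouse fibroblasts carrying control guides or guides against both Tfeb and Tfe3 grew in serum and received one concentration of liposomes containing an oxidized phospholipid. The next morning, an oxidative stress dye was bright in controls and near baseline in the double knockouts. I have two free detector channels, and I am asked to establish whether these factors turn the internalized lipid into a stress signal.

None of our channels reports how much lipid entered. That matters because TFEB/TFE3-null fibroblasts can drink less even when well fed, collecting less dextran and no measurable extra cholesterol from liposomes. A dim event could be a cell we never loaded. Not every lab sees such a deficit, so I need to check ours.

One free channel gets a pH-insensitive cargo tracer, and the other gets a brief dextran pulse. I will set gains so controls stay on scale and knockouts clear background. Then I will titrate liposomes, extending upward for knockouts, and sample washed cells early and late, with vehicle and viability controls throughout. Cytometry also counts surface-bound material, so I need images showing lysosomal delivery. Mass spectrometry can verify that the tracer tracks our lipid.

Each line then gets concentrations producing the same vehicle-subtracted loads over the same duration. Within the shared range, I will fit stress = genotype + load + genotype × load across independent cultures. Coinciding curves point to delivery, while a remaining gap suggests a role after entry. Without overlap, I cannot decide.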